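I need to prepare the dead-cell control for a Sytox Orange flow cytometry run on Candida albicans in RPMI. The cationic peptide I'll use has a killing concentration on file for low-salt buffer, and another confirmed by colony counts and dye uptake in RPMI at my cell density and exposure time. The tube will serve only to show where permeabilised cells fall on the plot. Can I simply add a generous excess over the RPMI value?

I would worry if I were deriving a sublethal dose from the buffer number. Related peptides can need very different corrections in RPMI, from none to about 30-fold, so raising the dose by habit can destroy cells I meant only to stress. That job takes a separate titration for each peptide.

Here I want the cells dead, and killing is already confirmed under my exact conditions. There is no partial effect to preserve, so overshooting costs only some peptide. I'll add the generous excess, stain, and set the gate as usual.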